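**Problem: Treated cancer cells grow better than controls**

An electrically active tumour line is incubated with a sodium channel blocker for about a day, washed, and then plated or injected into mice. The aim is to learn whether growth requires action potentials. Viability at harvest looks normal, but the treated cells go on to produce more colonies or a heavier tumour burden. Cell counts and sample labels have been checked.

Repeat the colony assay with the blocker present until the day you score it. Washing ends the inhibition just as the growth you care about begins. Cells that have adapted to silence can then overshoot, so extra growth is no proof that firing restrains the cancer.

Run vehicle, uninterrupted block and your original treatment side by side. If firing promotes growth, expect uninterrupted block to lower colony counts even though the original treatment raises them. Add a non-excitable line, which should respond to neither. Short-term viability can miss both effects.

Blot for the activity marker phospho-CREB before exposure, during it and at several times after washing. A surge on release points to rebound. Excess firing is so far inferred from signalling and growth, so confirm it by patch clamp or calcium imaging if you can.

For mice, switch to a verified inhibitory chemogenetic channel and keep giving its ligand. Injecting sooner probably just moves the rebound into the animal, and no resting period is known to remove it.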